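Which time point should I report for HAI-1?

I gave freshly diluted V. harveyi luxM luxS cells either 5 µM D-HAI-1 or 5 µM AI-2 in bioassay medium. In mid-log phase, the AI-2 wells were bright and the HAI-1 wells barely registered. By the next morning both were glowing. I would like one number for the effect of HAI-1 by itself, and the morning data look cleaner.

Your strain still has cqsA, so by morning those wells may be responding to HAI-1 plus accumulated CAI-1. Report the mid-log value with its timing. Around 0.1% of the AI-2 light is plausible, since the other receptors keep repressing luminescence while empty. HAI-1 can still be active: adding 0.1 µM to 0.2 µM AI-2 should roughly double the output. Not every lab sees this pattern, and the CAI-1 account remains an inference, so check it by giving HAI-1 to a triple synthase mutant with and without a CAI-1 source.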